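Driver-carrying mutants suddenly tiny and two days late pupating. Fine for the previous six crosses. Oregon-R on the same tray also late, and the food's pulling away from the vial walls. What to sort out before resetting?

Sort out the food first, because it has almost certainly dried out. Shrinking from the walls indicates water loss, and larvae feed poorly on dry medium, so they grow slowly and end up small. With Oregon-R also late and six good crosses behind you, there is little reason to suspect the genetics.

Look at unused vials from the same batch. If those have shrunk too, the food is old, badly stored or overcooked, so get a fresh batch and tell the kitchen. Store it sealed at 4°C, use it within about two weeks, and warm it before adding flies. If unused vials look fine, suspect low humidity or airflow in the incubator. Aim for 60 to 65% humidity, refill or add a water pan, and move the tray away from the fan.

Leave a min/max thermometer on that shelf overnight as well, since running at 21 or 22°C instead of 25°C could account for much of the delay, although it would not make the animals tiny. Crowding can do both, so if the vials were unusually full, cut back to about five females and three males, transferred every two days.

You can reset as soon as you have fresh food and the shelf checks out. Use well-fed parents, put Oregon-R alongside, and expect its first pupae about five days after egg laying at 25°C. A duplicate set in another incubator could save you a round: if only the original set lags, it is the incubator, and if both do, borrow food from another source. Recheck the parental stocks only if Oregon-R recovers and the mutants do not.

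Leave this tray out of your data, including the controls, because poor nutrition may hit the mutants harder. If it holds anything irreplaceable, add a few drops of water and some wet yeast paste, or move the larvae to fresh vials.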